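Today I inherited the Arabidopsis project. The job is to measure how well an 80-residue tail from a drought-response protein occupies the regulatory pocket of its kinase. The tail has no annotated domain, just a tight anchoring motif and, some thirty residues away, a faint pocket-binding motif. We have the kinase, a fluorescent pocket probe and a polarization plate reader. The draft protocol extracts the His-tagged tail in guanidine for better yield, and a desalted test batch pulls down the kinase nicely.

That pull-down only tells me the anchor works. Reaching the pocket at the same time might depend on local structure that guanidine erases and desalting fails to restore. I could end up describing my extraction instead of the plant's biology.

I will therefore accept a lower yield and purify natively, with cold lysozyme lysis and no denaturant or heating. My nickel buffers will contain 50 mM phosphate at pH 8 and 300 mM NaCl, with 10, 20 and 250 mM imidazole for lysis, washing and elution. An anchor mutant and a tail lacking the faint motif get identical treatment.

I need two separate numbers. One is overall affinity, measured without washes, since washing exaggerates differences in off-rate. The other is the competition constant from displacing the pocket probe, fitted using the probe's Kd for this kinase batch. Good cooperation should bring them close together, and the deletion should bind more weakly.

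This concern rests on little evidence and may not hold for my tail. I'll run the guanidine batch alongside. If it loses far more competition than affinity, and its mass is intact, I'll suspect its conformation.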